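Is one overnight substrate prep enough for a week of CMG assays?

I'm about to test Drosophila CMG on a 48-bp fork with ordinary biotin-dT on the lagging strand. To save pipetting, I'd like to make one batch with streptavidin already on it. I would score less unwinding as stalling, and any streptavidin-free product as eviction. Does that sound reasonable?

You could end up reporting both stalling and eviction when neither happened. Pre-coating such forks can lose you around half the signal, seemingly by obstructing CMG loading. Streptavidin also leaves ordinary biotin-dT spontaneously in duplexes, though it persists on single strands.

Keep your stock bare. Load CMG with ATPγS, saturate with traptavidin, then start with ATP plus excess biotin. Include pre-coated and uncoated lanes to see whether order matters for your fork. Also run a biotin chase on the coated duplex without CMG, matching assay time and temperature. If the shift fades, lengthen the linker.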